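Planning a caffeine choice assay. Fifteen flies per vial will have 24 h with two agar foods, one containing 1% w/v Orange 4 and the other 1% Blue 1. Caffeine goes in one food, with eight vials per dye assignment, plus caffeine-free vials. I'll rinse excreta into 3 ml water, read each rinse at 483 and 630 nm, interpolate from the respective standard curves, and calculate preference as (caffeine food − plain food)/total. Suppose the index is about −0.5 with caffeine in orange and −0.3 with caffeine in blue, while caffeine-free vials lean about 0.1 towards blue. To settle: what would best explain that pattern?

Let's start with what we measure: absorbance from dye that was eaten and excreted, plus anything else in the rinse. Could one dye masquerade as the other? Orange 4 absorbs essentially nothing at 630 nm, and 483 nm lies near the trough of Blue 1's spectrum. Even allowing for blue being the stronger absorber, we'd expect only a few percent of false orange in an equal mixture. That shifts the index by roughly 0.01 to 0.02, and towards orange. Natural excreta pigments would also favour orange, and should be faint beside these 1% dyes. Neither explains a blue lean.

Now suppose caffeine did nothing. With our 0.1 blue bias, we'd get −0.1 with caffeine in orange and +0.1 with caffeine in blue. The sign would flip, whereas both our values are clearly negative. Their average gives a caffeine effect of −0.4, and half their difference gives a dye effect of 0.1, matching the caffeine-free vials.

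So our best explanation is real caffeine avoidance plus a small, roughly additive bias towards blue, plausibly a mild preference for that food. We should report the counterbalanced index of about −0.4, meaning roughly 30% of intake came from caffeinated food and 70% from plain.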